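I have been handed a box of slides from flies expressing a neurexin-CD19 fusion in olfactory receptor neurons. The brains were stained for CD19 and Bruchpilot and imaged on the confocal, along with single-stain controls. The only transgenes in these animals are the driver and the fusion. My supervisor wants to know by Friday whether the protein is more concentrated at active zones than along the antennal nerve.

This construct would worry me if I were naming partners from a synthetic Notch reporter. It can label unconnected neurons despite good staining, probably through ligand outside synapses. Reports vary between labs, so anyone tracing with it should check known non-partners.

These flies have no receptor or reporter, though, so nothing can be falsely labeled. The question is where the protein sits, and staining answers that. I will check bleed-through, subtract background, divide mean CD19 intensity in Bruchpilot-positive regions by that in the nerve, and report the ratio for each brain.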